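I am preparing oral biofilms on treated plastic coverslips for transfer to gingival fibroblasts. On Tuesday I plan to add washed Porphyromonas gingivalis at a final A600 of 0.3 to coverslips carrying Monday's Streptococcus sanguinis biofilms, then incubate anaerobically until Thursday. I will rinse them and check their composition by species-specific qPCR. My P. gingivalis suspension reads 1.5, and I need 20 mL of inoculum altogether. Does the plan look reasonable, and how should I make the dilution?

Yes, go ahead at 0.3. Dense inocula can impair biofilm formation when P. gingivalis grows alone on bare plastic. Yours will join an established, day-old streptococcal biofilm, where this density is suitable.

You need 0.3 × 20 mL / 1.5, which is 4 mL of suspension, plus 16 mL of pre-reduced medium. Add it gently to preserve the existing layer, incubate for your two days, and rinse once in PBS. Expect P. gingivalis to make up only a few percent of the community. That small share is normal and needs no correction.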